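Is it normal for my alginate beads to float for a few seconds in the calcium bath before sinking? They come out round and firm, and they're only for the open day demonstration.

Yes, that's perfectly normal, and if they come out round and firm there's nothing to fix. The drops are very close to the density of the bath, so surface tension or a few tiny air bubbles can hold them up briefly. As calcium diffuses in, they gel, shrink slightly and become denser, and down they go.

Keep your recipe as it is. Make up the alginate the evening before and leave it covered in the fridge so that any bubbles escape, then let it reach room temperature before you start. If beads ever linger on top, a gentle stir will sink them and stop the next drops landing on them.

On the day, food colouring in the alginate makes the beads much easier to see, though it gradually leaks out, so bring spare calcium solution to replace the bath. Keep the droppers out of the bath, since even a little calcium will block the tips. A tea strainer and a bowl of rinsing water make it easy to hand beads round, with a reminder that they aren't for eating. Visitors can compare a liquid-centred bead taken out after 30 seconds with a firm one left for 15 minutes.

Put the leftovers in the bin, as alginate can set in the drain.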